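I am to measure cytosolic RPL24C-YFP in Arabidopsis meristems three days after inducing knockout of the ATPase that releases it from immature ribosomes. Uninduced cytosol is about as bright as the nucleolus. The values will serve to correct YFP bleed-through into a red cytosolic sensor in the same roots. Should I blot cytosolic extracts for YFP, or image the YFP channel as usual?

An image merges free and ribosome-bound protein, and merged signals can conceal a change in one part. In neurons, kinase activation near the membrane can barely register in whole lysates, probably because unaffected kinase dilutes it. Here, cytosolic RPL24C-YFP even falls, for unknown reasons, while particles retain more RPL24C. To demonstrate blocked release I would need cytosolic gain of normally nucleolar YFP-NOG1-1, confirmed biochemically.

But I'm correcting bleed-through, which follows total YFP brightness whatever the protein is attached to. If the signal falls, the spillover falls with it, and the image records exactly that. I'll image the YFP channel in induced and control roots at identical settings and subtract background as usual.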